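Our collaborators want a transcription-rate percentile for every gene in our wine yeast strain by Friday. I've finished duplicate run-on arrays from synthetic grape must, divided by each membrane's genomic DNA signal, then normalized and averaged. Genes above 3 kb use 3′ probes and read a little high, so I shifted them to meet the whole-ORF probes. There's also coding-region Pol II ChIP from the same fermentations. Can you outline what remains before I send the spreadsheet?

Sent today, the spreadsheet would probably give short genes inflated percentiles. Your shift removed the visible step, but run-on also fades gradually with ORF length, more than ChIP does. That surplus decline needs to come out too.

1. Undo the shift. Turn both assays into log2 values and then z-scores, using genes present in both. Keep the run-on log2 mean and standard deviation (SD).
2. Handling whole-ORF and 3′ probes separately, draw each assay's lowess curve against length. Begin with a 20% span and enlarge it if the fit is bumpy.
3. Define bias as the run-on curve minus the ChIP curve. The fold error is 2^(bias × SD), so values near 1 throughout mean no correction is needed.
4. Base your percentiles on 2^[(run-on z − bias) × SD + mean].
5. Make sure the length profile now follows ChIP, including at 3 kb.

Tell your collaborators that this treats ChIP's slope as real and has support from only one yeast platform. If possible, compare Spearman correlations with independent occupancy data before and after.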